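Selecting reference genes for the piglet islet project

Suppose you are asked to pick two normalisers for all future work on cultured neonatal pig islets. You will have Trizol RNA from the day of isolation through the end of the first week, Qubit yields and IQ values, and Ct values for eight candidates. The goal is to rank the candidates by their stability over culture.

1. Obtain a Bioanalyzer RNA integrity number (RIN) before preparing cDNA. A passing IQ can conceal severe degradation, and your ranking could then reflect RNA damage.

2. Assume that extracts from days 0 and 1 have failed until their traces show otherwise. Their RIN is typically about 2 to 3.

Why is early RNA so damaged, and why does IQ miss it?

RNase from contaminating acinar cells may cause the damage, but that is only a possibility. The reason the scores disagree is unknown. They do so chiefly at low RIN.

3. Using equal RNA input, plot each candidate's raw Ct against RIN and set the limit where Ct turns upward. On the little evidence available, degraded extracts amplify late despite acceptable IQ, so a steady gene could look unstable.

4. Remove failing extracts. If entire early days drop out, begin at day 3, when little acinar tissue remains to add its transcripts.

5. Rank candidates only across samples of adequate, matched integrity, and approve the winning pair for those days alone.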